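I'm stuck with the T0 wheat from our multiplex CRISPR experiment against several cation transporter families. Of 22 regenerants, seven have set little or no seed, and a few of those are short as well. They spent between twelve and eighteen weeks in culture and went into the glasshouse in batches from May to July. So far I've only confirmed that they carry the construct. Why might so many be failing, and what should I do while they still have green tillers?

My best bet is tissue culture effects, compounded by summer heat. Some sterility is common in T0 wheat, but the edits could also be responsible. Tabulate seed set against culture time, flowering date and genotype.

- Somaclonal variation or aneuploidy is likeliest in short plants from the longest cultures. Backcrossing usually clears it.
- Heat above about 30°C around meiosis or flowering should affect particular batches. Move plants to about 20°C days and 15°C nights.
- The edits become suspects if independent sterile plants share knockouts that fertile ones lack. Maintain those as heterozygotes. If you targeted MTP1, losing every copy can let zinc from ordinary compost poison both anthers and carpels, so wild-type pollen won't help. For such plants, try washing the roots and repotting in sand and perlite, with only 0.005 µM ZnSO₄ in the feed, though this may be too late after the seedling stage.

This week, sample leaves from all 22 for amplicon sequencing of every target homoeologue. Keep the seven watered and fed, and cut off empty ears to encourage new tillers. Stain pollen from nearly ripe anthers with Alexander's stain and iodine, alongside a fertile plant.

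Above all, emasculate fresh ears, bag them and apply wild-type pollen two to four days later. Seed set rescues the alleles and points to a male defect, while repeated failure suggests female trouble too. Sow pollen donors now for late tillers, and borrow any flowering wheat meanwhile.

Keep every shrivelled grain, and culture embryos at about 14 to 18 days if grains start failing. If nothing sets, intercross fertile siblings carrying the same target mutations and see whether sterility segregates with them.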